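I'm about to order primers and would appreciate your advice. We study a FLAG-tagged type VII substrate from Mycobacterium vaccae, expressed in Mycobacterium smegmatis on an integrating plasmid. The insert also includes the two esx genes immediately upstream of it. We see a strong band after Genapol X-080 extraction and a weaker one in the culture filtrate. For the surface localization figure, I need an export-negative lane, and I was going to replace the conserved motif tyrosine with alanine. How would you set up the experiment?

I would order primers to delete the two esx genes instead. The tyrosine substitution can eliminate a filtrate band while leaving about as much protein in the detergent extract as the wild type does. If you took that lane as background, you would discount nearly everything you hope to measure. Deleting a substrate's own pair can clear both fractions while the cells continue making it.

1. Remove both esx genes from the insert. Verify that the promoter and the substrate's ribosome-binding site, coding region, motif and FLAG tag remain intact. Take care at the junction, since the ribosome-binding site may overlap the preceding gene.
2. Grow the original and deletion strains side by side. Blot whole cells, filtrate, Genapol extract and extracted pellet from each.
3. Inspect the cellular FLAG band first. A blank extract means little if the protein is barely produced. The band need not be stronger than in the original strain, because blocked substrates often do not pile up.
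4. Probe a cytosolic lysis marker and an endogenous surface protein. The latter shows that the detergent worked and that general export continues.
5. Use the strain as your negative only if FLAG is detectable in cells and undetectable in both filtrate and extract. An empty filtrate alone is insufficient.
6. If the extract stays positive, consider compensation by chromosomal esx copies, export that does not need the pair, or nonspecific extraction. Then test a mutant of the responsible secretion system.
7. Immunostain intact bacteria before claiming exposure, since extractable protein may be inaccessible to antibodies. Splitting lysates into soluble and insoluble fractions cannot replace these tests, as that distribution may stay the same when export fails.

This advice has a slim evidence base and no established mechanism. Changing both conserved motif residues is an unproven alternative. Your tyrosine mutant would be acceptable if it first passed the same extraction checks.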